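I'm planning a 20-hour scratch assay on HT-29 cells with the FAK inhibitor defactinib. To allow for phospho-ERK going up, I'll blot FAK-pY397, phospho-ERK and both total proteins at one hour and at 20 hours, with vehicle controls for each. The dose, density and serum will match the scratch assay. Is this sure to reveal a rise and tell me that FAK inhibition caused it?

Your design will show any detectable change at those times, but it guarantees neither a rise nor its cause. Phospho-ERK does rise with 10 µM PF-573228 in subconfluent Caco-2 cells in serum. Other labs see it fall or hold steady in other systems, so you are right to check your own combination. Go ahead, and take reduced pY397 as your evidence of inhibition. If phospho-ERK goes up, add a dose series and either FAK knockdown or a chemically unrelated FAK inhibitor before assigning the cause.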